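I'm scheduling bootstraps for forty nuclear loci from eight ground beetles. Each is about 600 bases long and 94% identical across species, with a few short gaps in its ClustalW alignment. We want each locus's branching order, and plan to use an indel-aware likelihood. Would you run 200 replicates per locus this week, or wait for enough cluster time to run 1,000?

Every replicate will inherit an earlier decision about which bases belong together. Resampling measures scatter in the input, so it cannot reveal a bias introduced when that input was built.

ClustalW tends to collapse separate gapped columns into mismatches. Your model reads each resulting column as shared ancestry and supplies a false history, so even 1,000 replicates could faithfully support a wrong branch.

Sequences as similar as yours don't escape this. Near 94% identity, the model can lose its entire topological advantage and fall a few percent behind treating gaps as missing. That margin is uncertain, but it gives you no reason to wait for indel runs.

Schedule the trees and bootstraps with gaps as missing, and time one locus to see whether 1,000 replicates fit this week. If you later need relative branch lengths, book a separate indel run, since its advantage on a score that includes them can persist.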